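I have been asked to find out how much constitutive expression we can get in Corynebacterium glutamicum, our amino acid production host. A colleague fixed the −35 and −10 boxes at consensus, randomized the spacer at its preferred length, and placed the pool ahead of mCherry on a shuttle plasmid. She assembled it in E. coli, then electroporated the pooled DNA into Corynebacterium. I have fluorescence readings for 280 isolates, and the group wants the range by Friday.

These isolates had to survive in two hosts before anyone measured them. Near-optimal promoters can mostly disappear during cloning, leaving a believable histogram with its top missing. Picking more isolates would not bring lethal variants back.

I therefore need two controls, one with a suboptimal spacer length and one with the random region but no boxes. I will assemble them beside the library in replicate, matching DNA amounts and competent cells. At each transformation, I will divide library colonies by control colonies. A shortfall beyond replicate scatter suggests selection.

Then I will sequence several dozen clones from each pool. Motifs more common in the library than in the boxless pool might be saving cells by damping transcription. A weaker ribosome binding site would be no guarantee, since transcription itself may do the harm.

The evidence for this comes from a single E. coli system, so my controls must decide whether it applies here. If yield and composition match, I can report the range normally. Otherwise, our best isolate gives only a lower bound on the maximum.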